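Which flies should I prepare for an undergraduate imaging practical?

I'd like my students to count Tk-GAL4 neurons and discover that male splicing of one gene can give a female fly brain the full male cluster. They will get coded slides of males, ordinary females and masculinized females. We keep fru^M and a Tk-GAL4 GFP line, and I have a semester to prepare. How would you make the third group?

Most people would cross those two stocks and dissect the fru^M/+ daughters, but your students would then find fewer cells than in males. Spend the semester putting the fru^4-40 deficiency into the GFP line, recombining if its transgenes are on chromosome three. Then cross to fru^M and use fru^M/fru^4-40 daughters, which develop the male five or six cells per hemibrain. Both kinds of daughter have one FruM-producing copy, yet the opposite allele changes the outcome, for reasons still unknown. Write both alleles on your slide key, and never mix the two groups.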